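When does an absent signal mean absent activity? In Arabidopsis roots, a sensor meant to move onto membranes as a particular lipid accumulates can stay put despite a large increase. Nobody knows why, though competition from native proteins is one possibility. Selecting plants by sensor movement can discard excellent lines.

A Newcastle disease vaccine vector can similarly infect cultured cells while leaving too little damage to score, so that its concentration is underestimated. The mechanisms need not be alike. What matters is that each signal depends on a further event, which can fail independently.

**Worked case**

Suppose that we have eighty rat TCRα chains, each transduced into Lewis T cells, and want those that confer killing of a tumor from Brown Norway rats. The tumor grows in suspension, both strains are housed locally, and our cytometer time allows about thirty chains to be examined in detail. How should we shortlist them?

Shortlisting invites a cheap substitute, usually proliferation against tumor. Division would then be the further event, like sensor movement or cell damage, and killers that fail to divide would be lost. In mice this can cost about half of them, probably through inadequate costimulation. In rats it is a suspicion to check.

Screen proliferation against both tumor and Brown Norway splenocytes, with Lewis controls. Start from the mouse conditions of 300,000 mitomycin-treated splenocytes or 50,000 treated tumor cells per 100,000 responders, for 72 hours. Shortlist chains passing either, add several passing neither, and decide by specific killing of untreated fluorescent tumor at 2:1 for 24 hours. Any killers found only with splenocytes would show what a tumor-only screen loses in rats.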